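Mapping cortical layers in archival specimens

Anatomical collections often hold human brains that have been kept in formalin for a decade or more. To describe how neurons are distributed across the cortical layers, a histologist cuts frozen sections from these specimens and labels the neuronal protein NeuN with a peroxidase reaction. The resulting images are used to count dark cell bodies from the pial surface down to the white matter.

Success depends chiefly on selecting an antibody shown to work after comparable fixation. Reputation and clonality offer no such assurance. Of two Abcam monoclonals, the mouse antibody ab104224, used at 1:5,000, can remain effective through twenty years, whereas the rabbit antibody ab177487 suits one-year material but may detect almost nothing after five. Because findings vary across laboratories, first stain the collection's oldest and newest specimens together.

Even with a suitable reagent, compare intensities between similarly fixed brains. Prolonged storage tends to dim NeuN, Iba1 and Nissl but can intensify GFAP.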